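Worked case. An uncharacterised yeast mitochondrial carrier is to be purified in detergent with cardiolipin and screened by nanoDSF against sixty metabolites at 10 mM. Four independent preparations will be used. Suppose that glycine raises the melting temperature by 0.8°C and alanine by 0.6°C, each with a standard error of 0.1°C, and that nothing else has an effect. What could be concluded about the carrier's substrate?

Shifts below a degree invite the objection that they are noise, but errors this small across independent preparations answer it. The weakness lies in asking what is distinctive about one specimen without examining another. Anything that acts on a whole class will act on that specimen too, and will do so reliably. Related compounds may share the action, and they will stand out whenever the library lacks something better.

Here the specimen is the yeast carrier, and the tempting conclusion is that it prefers small, neutral amino acids. That would assign it a function prematurely and halt the search while its real substrate might still be untested.

At a concentration as modest as 10 mM, glycine and alanine can stabilise detergent-purified mitochondrial carriers nonspecifically by about 0.5 to 1°C, through an unknown mechanism. Both supposed shifts fall in that range, and the fifty-eight negatives do nothing to exclude it. The report should therefore say that the shifts are compatible with nonspecific stabilisation and that no convincing candidate has emerged.

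To go further, test both compounds at 10 and 50 mM on the target and on the phosphate, ADP/ATP and dicarboxylate carriers under matched conditions. Refer every shift to that protein's own baseline, and compare at each concentration. Some carriers do transport these amino acids, so a target shift well above the others merits a liposome assay. If the shifts are similar throughout, expand the library.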